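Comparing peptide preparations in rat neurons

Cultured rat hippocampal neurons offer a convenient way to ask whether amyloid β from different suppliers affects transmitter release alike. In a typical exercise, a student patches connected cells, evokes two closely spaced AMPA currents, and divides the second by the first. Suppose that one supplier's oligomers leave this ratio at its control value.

That result cannot establish that release is intact. Measure release with pHluorin or FM1-43 imaging, which bypasses postsynaptic receptors, remembering that low oligomer doses can enhance it and higher ones depress it. Receptors desensitized before stimulation might disguise an enhancement by inflating the ratio. This proposal awaits replication, and reports conflict on whether desensitization normally lowers the ratio, so test it in your cultures. As secondary evidence, block desensitization with 100 µM cyclothiazide in treated and control cells, and gauge the drug's own effect using time-matched cells without it.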